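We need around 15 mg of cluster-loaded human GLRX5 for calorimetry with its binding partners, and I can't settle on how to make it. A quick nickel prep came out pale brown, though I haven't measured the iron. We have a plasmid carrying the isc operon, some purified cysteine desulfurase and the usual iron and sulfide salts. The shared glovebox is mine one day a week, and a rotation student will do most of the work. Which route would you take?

I'd purify on the bench and reconstitute enzymatically on your glovebox day, which suits a student and gives more consistent loading. Start with 30 to 40 mg to cover losses.

Incubate 100 to 200 µM deoxygenated protein at pH 8 with 5 mM glutathione, 2 mM DTT, two equivalents of ferrous iron, 1 mM cysteine and 1 to 2 µM desulfurase for two to three hours. Remove aggregates and enzyme by anaerobic gel filtration, then freeze sealed aliquots.

Aim for one iron and one sulfide per monomer, since the cluster bridges a dimer. Glutathione is a ligand, so keep it at matched concentrations in both anaerobic calorimetry solutions.

Measure your current prep's iron first. If it's already half loaded, isc coexpression may suffice. If the desulfurase is sluggish, substitute slowly added sulfide.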